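Summed recordings of pure dyes can train a network that scores beautifully on more such sums, yet misjudges real mixtures. It probably leans on tiny spectral differences that real samples don't reproduce. Training and test data share that assumption, so the test can't challenge it.

I've also been reading about antibody maps of proteins bound to DNA. They can overlook sites near gene starts, possibly because other proteins obstruct them, and similar maps overlook the same sites. In both cases, the confirmation inherits the original's weakness.

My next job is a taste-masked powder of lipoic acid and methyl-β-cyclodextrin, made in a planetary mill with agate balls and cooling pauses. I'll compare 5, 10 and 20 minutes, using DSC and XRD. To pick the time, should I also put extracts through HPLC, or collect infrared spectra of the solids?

Infrared would be another witness to the altered solid, liable to the same mistake as the other two. My untested assumption is that vanished crystals mean included drug, and the spectrum would be my second map. I could select the most destructive time as the best, and mistake less acid for better masking.

I'll choose HPLC. With hydroxypropyl-β-cyclodextrin, brief thermostated milling can remove about 40% of lipoic acid while all three solid-state methods suggest success, probably through local heating and shear. My mill and carrier differ, so loss is a suspicion to test. I'll extract each sample in equal volumes of methanol and water, detect at 215 nm, and compare with unmilled mixture. I need a time when crystallinity has gone but content holds. If none exists even at lower energy, I'll try freeze-drying and assay again.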